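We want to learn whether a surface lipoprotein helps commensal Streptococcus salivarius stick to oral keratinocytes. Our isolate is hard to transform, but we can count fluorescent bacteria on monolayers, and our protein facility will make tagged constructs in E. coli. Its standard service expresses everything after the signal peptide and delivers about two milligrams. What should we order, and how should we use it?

You can use the protein as a competitor, but the standard construct preserves nearly everything, including any region that clings to the surface it came from. A would-be inhibitor with affinity for both surfaces can create more connections than it interrupts.

In your wells, that would mean streptococci tied to keratinocytes by the added protein, concealing any inhibition and making a working adhesin look irrelevant. With Lactobacillus, this can turn the expected drop into a rise of tenfold or more. How widely it happens in other bacteria is unknown, so yours needs a direct test.

Order the standard construct and measure its binding separately to keratinocytes and intact streptococci by flow cytometry, against antibody-only samples. If it leaves the bacteria unstained, use it as it is. If it binds both, order the ligand-binding domain alone, using a predicted structure to trim away the N-terminal region. Accept that fragment only if it retains keratinocyte binding and falls to background on bacteria, because even weak residual binding can increase adhesion.

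Add it with the bacteria for one hour at 0.1–10 µg/ml, or more if the cells aren't saturated. Put the full-length version and an unrelated protein on the same plate, and base your estimate of inhibition on the fragment.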